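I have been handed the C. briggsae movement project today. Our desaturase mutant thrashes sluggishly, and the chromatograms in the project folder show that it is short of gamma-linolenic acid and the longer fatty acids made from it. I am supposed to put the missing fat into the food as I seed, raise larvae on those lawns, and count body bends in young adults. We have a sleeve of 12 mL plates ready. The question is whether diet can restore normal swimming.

The decision that matters most is which bottle I use. I would naturally reach for gamma-linolenic acid itself, but in C. elegans a free acid added at seeding can do nothing detectable while the same dose of its methyl ester rescues. If my animals stayed sluggish on the acid, I could not tell an irrelevant lipid from one that never arrived. I will therefore get high-purity methyl gamma-linolenate.

Would the sodium salt do? It ends up as the same species as the acid in buffer, so I cannot count on it. Casting salts into agar with detergent is an established method, but it is a different one, and my plates are already poured.

First, I will make a 100 mM stock in ethanol, about 29.2 mg/mL, and keep it in the freezer under nitrogen.

Next comes the dose. I will aim for 50 µM across the agar, since using the little drop of bacteria as my volume would badly underdose. The calculation is 50 µM × 12 mL ÷ 100 mM, or 6 µL per plate. That goes into the bacteria at the last moment before seeding. Controls get 6 µL of ethanol, and all plates get the same cholesterol.

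Then I will raise synchronized mutants and wild type at one temperature and count bends at the same stage. Even a partial improvement would be of interest.

I am borrowing from limited evidence in another species, and better membrane permeability is only the presumed reason for it. So I will titrate the ester and run the free acid beside it to see whether form matters here.

Finally, I will save washed worms for lipid analysis. I won't report a failure to rescue until I know that the lipid or its products got in. If swimming recovers, I must still allow that a downstream product did the work.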